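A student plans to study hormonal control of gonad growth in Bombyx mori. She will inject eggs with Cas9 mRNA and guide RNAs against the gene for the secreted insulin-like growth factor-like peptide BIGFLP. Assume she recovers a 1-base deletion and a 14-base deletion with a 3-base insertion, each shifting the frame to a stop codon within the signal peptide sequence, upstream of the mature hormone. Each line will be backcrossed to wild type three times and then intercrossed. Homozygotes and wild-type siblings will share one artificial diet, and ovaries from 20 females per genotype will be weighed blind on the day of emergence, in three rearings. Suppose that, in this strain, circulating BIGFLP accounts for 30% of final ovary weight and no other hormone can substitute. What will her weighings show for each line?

Both frameshifts, a net loss of 1 and 11 bases, end translation within the signal peptide. Early frameshifts sometimes leave functional protein through restarting at a downstream methionine, but here such a product would lack an intact signal peptide and would not be secreted. Even a transcript escaping nonsense-mediated decay should therefore supply no circulating hormone, and both alleles should behave as nulls.

With no hormone able to substitute, homozygous ovaries in each line will weigh about 70% as much as those of wild-type siblings. Twenty females per genotype should resolve that 30% deficit clearly, with the two lines agreeing across all three rearings, apart from ordinary sampling variation.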